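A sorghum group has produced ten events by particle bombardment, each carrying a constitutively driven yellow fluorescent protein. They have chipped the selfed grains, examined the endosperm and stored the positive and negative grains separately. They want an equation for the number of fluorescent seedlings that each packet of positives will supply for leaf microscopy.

Double fertilization normally gives embryo and endosperm the same inserts. Fluorescence also requires expression, however, and that can differ between the tissues under any nominally constitutive promoter. Grains therefore fall into four classes: both tissues positive (a), endosperm alone (b), embryo alone (c) and neither (d).

Positive endosperms total a + b, whereas positive seedlings total a + c. The difference is b − c. Since b usually exceeds c, chip counts run high. A perfect 3:1 chip ratio constrains only a + b, so it can occur even when a is zero.

Among positive chips, the fraction giving expressing seedlings is a/(a + b). A packet of N viable grains thus supplies about N × a/(a + b).

Estimate this fraction separately for every event by germinating grains from both packets and pairing the scores. If n positives all agree, the 95% upper limit on failure is about 3/n.

Limited evidence from wheat suggests an average near 0.9, which may not transfer to sorghum. Individual events can reach zero, so retain several and make the final choice on leaves.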